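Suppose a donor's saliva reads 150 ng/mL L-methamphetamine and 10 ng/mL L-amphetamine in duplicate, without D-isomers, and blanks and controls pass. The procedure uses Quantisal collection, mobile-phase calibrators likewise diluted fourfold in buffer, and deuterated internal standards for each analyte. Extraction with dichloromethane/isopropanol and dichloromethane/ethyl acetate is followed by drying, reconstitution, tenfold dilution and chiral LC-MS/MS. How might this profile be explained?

The profile shows L-methamphetamine with about 7% as much of its demethylated metabolite. Before assigning a source, it is worth asking whether the procedure could have distorted it.

Saliva components and Quantisal buffer additives can alter extraction or suppress ionisation, and mobile-phase calibrators do not reproduce the donor's matrix. However, each deuterated standard shares its analyte's extraction and elutes at nearly the same time, so these effects largely cancel, while tenfold dilution reduces suppression further. The fourfold collection dilution is matched in the calibrators. Altering the interpretation would require a severalfold difference between an analyte and its own standard, which is unlikely.

Drying can remove volatile amphetamine free bases, but the standards evaporate along with them. Retention on the collection pad precedes that correction, yet should be modest and similar for both amines. Neither the pad nor the solvents can selectively remove D-isomers, and these mild conditions will not invert the stereocentre or appreciably demethylate the drug.

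The readings therefore support genuine exposure to L-methamphetamine, with some metabolism to L-amphetamine. The likeliest explanation is a levomethamphetamine nasal decongestant inhaler, with drainage into the mouth possibly adding to the parent drug. Selegiline also produces only these L-isomers, although usually with proportionally more amphetamine, so medication history or testing for desmethylselegiline would help distinguish it. Ordinary illicit D- or racemic methamphetamine and prescription amphetamine products would contribute D-isomers and do not fit. The profile alone cannot establish the product, dose or timing.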